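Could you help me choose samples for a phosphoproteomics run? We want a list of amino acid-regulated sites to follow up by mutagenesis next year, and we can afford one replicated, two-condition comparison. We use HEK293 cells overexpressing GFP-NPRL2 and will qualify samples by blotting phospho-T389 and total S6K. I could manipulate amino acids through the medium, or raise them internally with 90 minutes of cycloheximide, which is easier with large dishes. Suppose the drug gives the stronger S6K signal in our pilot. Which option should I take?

Change the medium, even if the drug gives the brighter band. Next year's mutants will be chosen on the assumption that your sites respond to amino acids, and a cycloheximide comparison cannot support that assumption.

Blocking translation prevents the renewal of every short-lived protein. Your list could therefore mix nutrient-responsive sites with sites that change because a regulator, or the phosphorylated protein itself, has decayed. In your system, GFP-NPRL2 can be clearly reduced after about half an hour and lost in a few hours. Since NPRL2 is a subunit of the mTORC1 inhibitor GATOR1, that might explain some of the strong signal. The evidence for a connection is slight, and amino acid buildup or loss of REDD1 could explain it too. The same two conditions on a mass spectrometer would leave that ambiguity in place.

I would proceed as follows.

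1. Make matched media with and without amino acids, using dialyzed serum if you need serum. Keep translation inhibitors out of both.
2. Run a small pilot in which all dishes go without amino acids for 50 minutes. Then change half into the complete medium and half into fresh deficient medium for 10 minutes.
3. Lyse rapidly with phosphatase inhibitors, and check that phospho-T389 divided by total S6K is higher in the refed dishes. This schedule is a first guess for your line, so adjust it if the separation is poor.
4. When the response is reproducible, scale up with independent replicates. Stagger the large dishes so that each receives the same timing.
5. Blot an aliquot of every lysate before submitting it.
6. Rank sites by the size and consistency of their change between refed and starved samples. Describe them as responding during recovery from starvation, since you won't have tested a surplus in fed cells.

You can keep one cycloheximide lysate on the blots as a positive control for S6K phosphorylation, because that use claims no mechanism. Spend the mass spectrometry budget on starved versus refed cells.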